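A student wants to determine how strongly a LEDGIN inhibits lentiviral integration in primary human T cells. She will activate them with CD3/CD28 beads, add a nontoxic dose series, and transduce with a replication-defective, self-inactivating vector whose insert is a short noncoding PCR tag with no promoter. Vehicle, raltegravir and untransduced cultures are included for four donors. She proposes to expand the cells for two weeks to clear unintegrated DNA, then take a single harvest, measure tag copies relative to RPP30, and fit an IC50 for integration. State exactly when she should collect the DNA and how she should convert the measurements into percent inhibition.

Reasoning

What could make tag copies at two weeks misrepresent integration? I first think of silencing. LEDGINs can redirect integration toward sites that express poorly, so a fluorescent reporter could exaggerate inhibition. Does that apply here? No. She counts DNA, and a silent copy counts like any other.

Could expansion favor some transduced cells? I see little reason for it. The tag makes no protein, the vector is self-inactivating, and the doses are nontoxic. Two weeks is also short for rare insertion effects to reshape a large polyclonal culture. What about the potent effect of LEDGINs on virion maturation? That requires drug during particle production. Her vector cannot spread, so she measures only the early effect.

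Will unintegrated DNA really disappear? Circles are fairly stable, but they do not replicate. Activated T cells should divide enough to dilute them, along with any carried-over plasmid. Can she tell if they have not? Yes. A fully inhibitory raltegravir dose should leave a signal close to that of untransduced cells.

How do I convert the readings? RPP30 has two copies per diploid cell, so copies per cell equal twice the tag concentration divided by the RPP30 concentration. I call that value V. Within each donor, percent inhibition is 100 × [1 − (V with LEDGIN − V untransduced) / (V with vehicle − V untransduced)]. I would keep raltegravir as the check on residual DNA and not force it to define complete inhibition.

I am fairly confident that her plan works as proposed. She should collect DNA once, 14 days after transduction, from all cultures together. She should then apply that formula, fit a four-parameter logistic curve for each donor, and report the geometric mean of the four IC50 values with a confidence interval.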